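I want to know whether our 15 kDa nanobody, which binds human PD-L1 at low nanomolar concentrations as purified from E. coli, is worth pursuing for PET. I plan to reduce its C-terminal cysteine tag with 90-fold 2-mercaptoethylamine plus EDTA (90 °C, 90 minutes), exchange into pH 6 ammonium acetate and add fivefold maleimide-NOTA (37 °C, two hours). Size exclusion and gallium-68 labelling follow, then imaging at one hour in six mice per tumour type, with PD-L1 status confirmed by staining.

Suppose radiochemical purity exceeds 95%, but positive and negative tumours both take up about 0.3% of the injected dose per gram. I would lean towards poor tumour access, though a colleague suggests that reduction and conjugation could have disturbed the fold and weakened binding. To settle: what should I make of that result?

I notice that the affinity belongs to untreated protein, whereas the mice receive protein held at 90 °C with reductant for 90 minutes. A C-terminal NOTA lies away from the binding loops and is unlikely to obstruct them, but that heating matters. Nanobodies typically melt at roughly 60 to 80 °C. Unfolding exposes the buried disulfide to reduction and scrambling, and maleimide can then cap the freed cysteines, preventing proper refolding. I'd expect much of the protein to be damaged.

Would the checks reveal this? Size exclusion removes aggregates but can pass inactive monomer, and radiochemical purity only shows that gallium is attached.

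Poor access fits less well. A 15 kDa binder normally enters tumours within an hour, and even limited delivery should favour the positive tumour. Equal uptake at 0.3% looks like the background from a rapidly cleared nonbinder.

I'd therefore side with your colleague: the likeliest cause is binding lost during hot reduction, which is no reason to abandon the nanobody. Check whether 90 °C is a transcription error and reduce at 37 °C instead. Before imaging, confirm one NOTA per protein by intact mass, compare conjugate and parent affinities, and demonstrate blockable tracer binding to PD-L1-positive cells.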